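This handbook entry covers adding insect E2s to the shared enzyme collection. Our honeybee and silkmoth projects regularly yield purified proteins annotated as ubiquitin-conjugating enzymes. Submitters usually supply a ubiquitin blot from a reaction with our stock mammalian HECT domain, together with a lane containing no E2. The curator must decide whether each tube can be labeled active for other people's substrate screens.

1. Ask for a charging gel, because omission removes a protein's presence as well as its chemistry. Unchargeable variants can support smears with truncated HUWE1. Evidence is sparse, and our ligase must be checked directly.

2. For that gel, combine 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes at room temperature. Exclude ligase and partners, which can drain the thioester. Require a reduction-sensitive band about 8.5 kDa above the E2.

3. Obtain a folded, unchargeable catalytic Cys-to-Ala mutant, purified the same way. Serine is unsuitable because it can accept ubiquitin.

4. Run equal amounts of mutant and wild type with ligase, then blot reduced samples. Give the mutant priority over extra dropouts, since it isolates the chemistry.

5. Label the tube active only if it charges and its smear needs the cysteine. If the mutant also smears, mark it unresolved and try a compatible RING ligase, which depends on E2 catalysis.

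6. Assay Ubc13 relatives with and without their variant partner, whose effect varies. Inspect for monoubiquitination and di-ubiquitin near 17 kDa before rejecting them.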